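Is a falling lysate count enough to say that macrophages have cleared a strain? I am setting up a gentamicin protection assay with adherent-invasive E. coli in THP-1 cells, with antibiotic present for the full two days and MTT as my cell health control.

No. Some of these strains exit THP-1 cells alive despite normal metabolic readings, and gentamicin then kills them unseen. While counts are dropping fastest, wash the wells, give them two hours without antibiotic, and plate both supernatant and lysate. Release is the supernatant's share of the total.

Check each strain for multiplication in that medium using microscopy or timed platings of macrophage-free supernatant, since optical density misses early divisions. Shorten the interval if it multiplies. Where release is high, report it with the lysate count and drop the word "cleared".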